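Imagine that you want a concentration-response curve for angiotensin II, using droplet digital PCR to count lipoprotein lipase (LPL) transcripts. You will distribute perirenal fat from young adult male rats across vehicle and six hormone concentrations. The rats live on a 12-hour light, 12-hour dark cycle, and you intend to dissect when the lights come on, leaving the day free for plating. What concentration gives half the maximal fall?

These explants respond according to when their donor was sampled and whether it had eaten. Angiotensin II lowers LPL mRNA in fat from fed males collected six or twelve hours after lights-on, but not detectably at lights-on, at mid-dark or after a 12-hour fast. Your curve could therefore be flat, however precisely you count transcripts. Whether about two days of preculture erases the timing effect is unsettled, so don't depend on waiting. Keep preculture constant, include 1 µM for 12–24 hours as a reference, leave food available, and dissect six hours after lights-on.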